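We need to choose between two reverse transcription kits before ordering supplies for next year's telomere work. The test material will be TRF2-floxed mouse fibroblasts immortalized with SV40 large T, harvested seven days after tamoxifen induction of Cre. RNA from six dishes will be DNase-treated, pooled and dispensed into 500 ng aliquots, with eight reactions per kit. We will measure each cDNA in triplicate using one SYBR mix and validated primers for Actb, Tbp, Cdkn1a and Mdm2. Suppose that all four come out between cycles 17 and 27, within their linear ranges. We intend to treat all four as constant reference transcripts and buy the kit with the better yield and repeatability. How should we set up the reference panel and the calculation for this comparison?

The apparent difficulty is that Cdkn1a and Mdm2 are p53 targets, and losing TRF2 provokes a DNA damage response. Large T should blunt their induction, though perhaps incompletely. That would matter when comparing induced with uninduced cells, but here every reaction receives the same pooled RNA. Whatever Cre, tamoxifen or large T did, each transcript is constant across aliquots, and differences between dishes have been averaged away.

Could abundance or contamination distort the comparison? All four signals lie within their linear ranges, and DNase treatment makes a substantial genomic contribution unlikely. The kits could favour different transcripts through their priming or handling of RNA structure, but that is part of the performance being tested and is a reason to keep all four.

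The calculation could mislead if the transcripts were normalized to one another. A kit that doubled every cDNA would then appear no better, so the common reference must be the 500 ng input. Likewise, the triplicates measure only qPCR scatter, leaving eight independent reverse transcriptions per kit.

One risk remains. Different reaction volumes or buffer carryover could masquerade as a difference in yield, and primer validation does not exclude this.

The panel should therefore stand as proposed, with raw Cq values compared at a common threshold for each gene. Average each triplicate, then calculate the mean and standard deviation of the eight reactions for each kit and gene. The yield of kit A relative to kit B is the amplification factor per cycle raised to the power of mean Cq for B minus mean Cq for A. Summarize yield as the geometric mean of the four ratios, deriving its confidence interval from each reaction's average log yield across genes. The standard deviations describe repeatability, although eight reactions will resolve only large differences in scatter.

It is virtually certain that all four are valid constants for this purpose, and the better yielding kit should win unless it is clearly more variable. As precautions, dilute all cDNAs at least tenfold to the same RNA equivalent per well, and run both kits on the same plate for each gene.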